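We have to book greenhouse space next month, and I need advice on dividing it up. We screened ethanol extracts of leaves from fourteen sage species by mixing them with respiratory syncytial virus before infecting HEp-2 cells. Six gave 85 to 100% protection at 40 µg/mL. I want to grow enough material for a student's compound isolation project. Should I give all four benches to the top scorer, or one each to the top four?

Those scores cannot yet tell you which species deserve a bench. Alcoholic leaf extracts commonly contain pheophorbide A, formed when chlorophyll breaks down. At your dose, a content of 0.15% would supply 60 ng/mL, which can be enough for strong protection against an enveloped virus even with dark incubation. Your student could spend a season growing plants only to isolate that. Its presence alone should not disqualify a species, so allocate space by activity beyond its contribution.

Before booking, do the following.

1. Determine the pigment's mass fraction in all fourteen extracts, using an authentic standard and HPLC detection at 650 nm.
2. Build a pure-pigment curve with the same virus, cells and light exposure as your screen. Run it independently three times, with up to twenty concentrations concentrated around the rise. Fit P(c) = c^h / (EC50^h + c^h), where P is the protected fraction, h is steepness and EC50 gives half protection.
3. Multiply each extract dose by its mass fraction to get c. Subtract P(c) from observed protection to get the excess.
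4. Run dilution series alongside uninfected viability controls. Look for dose dependence, and judge each species at its lowest harmless, strongly protective dose. Go lower if pigment alone predicts nearly complete protection.
5. Require more than 80% protection and a positive excess that is significant given uncertainty in both numbers. Ten percentage points is a provisional noise estimate to refine from your controls.
6. Rank qualifiers by excess, preferring the lower effective dose in a tie.
7. Partition the best between ethyl acetate and water and repeat the calculation. Spread the benches among species that retain an excess.

The student should repeat this comparison on column fractions, use LC-MS to spot features enriched in those with excess against inactive neighbors, and test purified candidates.

The evidence is limited and labs disagree, so use your curve to see whether the pigment is active at your concentrations. Even a real excess promises no new antiviral, since tannins, related pigments or synergy could produce it.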